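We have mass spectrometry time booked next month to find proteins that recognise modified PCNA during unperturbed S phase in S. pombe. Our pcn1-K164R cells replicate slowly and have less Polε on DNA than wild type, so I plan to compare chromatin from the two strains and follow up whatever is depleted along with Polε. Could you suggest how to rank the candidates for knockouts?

Change the samples before ranking. K164R probably impairs PCNA itself: deleting the ubiquitin ligase Rad18 leaves bulk replication nearly normal, and deleting Rad18 or the SUMO ligase Pli1 spares bound Polε. Proteins tracking Polε could simply reflect a poor clamp.

Add rad18Δ, pli1Δ and rad18Δ K164R, harvested at equal replication progress. For ubiquitylation, prioritise proteins depleted in both rad18Δ and K164R, and no further in the double. Test knockouts for rad18Δ's subtler defects: delayed late regions, less loaded PCNA and more gaps. Published findings vary, so check Polε across these strains first.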